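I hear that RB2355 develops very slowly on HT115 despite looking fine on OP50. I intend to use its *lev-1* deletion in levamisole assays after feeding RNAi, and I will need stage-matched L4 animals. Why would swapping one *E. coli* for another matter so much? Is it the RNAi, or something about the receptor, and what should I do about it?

It is neither. The delay occurs without RNAi, and a CRISPR deletion of *lev-1* grows normally on HT115. RB2355 has an additional mutation in *chca-1*, which encodes a copper importer. Worms lacking it are only slightly slow on OP50, but on HT115 they run short of copper and take roughly four days to go from egg to mid-L4 at 20°C. Adding 10 µM CuCl2 to that diet fully rescues the delay.

Simply waiting longer for L4s would leave you comparing copper-starved mutants with healthy controls, so I would separate the mutations:

1. Outcross RB2355 and genotype several lines for the *lev-1* deletion.
2. Time them to mid-L4 on OP50 and on your empty-vector HT115 plates, alongside wild type, the original stock and an independent *lev-1* null. Choosing on OP50 alone could let *chca-1* slip through.
3. Keep OP50 off the HT115 lawns, because as little as 1% softens the delay you are trying to detect.

Run the levamisole assays with a line that retains the deletion and develops on schedule on pure HT115.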